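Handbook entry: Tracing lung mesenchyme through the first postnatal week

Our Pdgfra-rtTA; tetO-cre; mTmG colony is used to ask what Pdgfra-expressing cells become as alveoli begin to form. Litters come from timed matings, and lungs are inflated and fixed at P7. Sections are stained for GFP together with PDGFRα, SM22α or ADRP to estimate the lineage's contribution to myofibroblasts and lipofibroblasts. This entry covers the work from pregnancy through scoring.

1. Feed ordinary chow throughout pregnancy, because embryonic induction captures additional lineages, including some endothelium.
2. **Weigh every pup at P0 and inject 100 mg/kg doxycycline intraperitoneally.** This step matters most. Feeding only the dam reportedly labels far fewer cells, probably because milk delivers too little drug. Injecting her would still depend on milk.
3. Calculate microliters as dose (mg/kg) × weight (g) ÷ concentration (mg/mL). With 10 mg/mL in sterile saline, a 1.3 g pup receives 13 µL. Use a 30-gauge or finer needle and watch for leakage, which lowers the dose.
4. Supply the dam with 625 mg/kg doxycycline chow from P0 to P7 to continue induction. The label therefore represents the whole week.
5. Include undosed animals of the same genotype to confirm that background labeling is rare.
6. Score efficiency as the fraction of PDGFRα-positive cells carrying GFP, since fate proportions can look normal despite sparse labeling. The benefit of injection is unquantified, so include chow-only pups if you need its size.
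7. If coverage is poor, review injection technique before piloting repeat doses.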